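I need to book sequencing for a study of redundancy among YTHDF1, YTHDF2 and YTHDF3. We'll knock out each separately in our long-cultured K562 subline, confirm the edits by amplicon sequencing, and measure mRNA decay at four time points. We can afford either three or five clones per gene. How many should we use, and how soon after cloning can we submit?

Both decisions depend on something that all your clones will inherit: the parent's set of working family members, which the plan takes on trust. Replication averages out differences between clones, but leaves untouched any deficiency that they have in common.

If your subline doesn't express YTHDF3, say, five knockouts of it would all look normal and suggest redundancy. Your YTHDF2 knockouts would meanwhile lack two members, possibly understating compensation. This is only a suspicion for K562. The precedent is that wild-type HAP1 cells can lack FASTKD2, a member of another family, and even that varies between laboratories.

Put RT-PCR and immunoblots for all three paralogs at the start of the schedule, ahead of ordering guides. Test your own subline beside a line known to express them, using antibodies that distinguish the three. If one is missing, change lines or narrow the study to the expressed pair. Then allow time after cloning to repeat the blots, since removing one paralog may push another up or down. Three clones per gene is a reasonable start, and the submission date should follow that second round of blots.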